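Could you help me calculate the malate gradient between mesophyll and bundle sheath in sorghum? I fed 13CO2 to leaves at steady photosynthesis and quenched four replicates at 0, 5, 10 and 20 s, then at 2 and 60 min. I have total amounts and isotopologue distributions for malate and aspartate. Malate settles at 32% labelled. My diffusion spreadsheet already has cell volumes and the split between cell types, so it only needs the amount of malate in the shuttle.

Your gradient will scale with that amount, and 32% is only its upper bound as a share of total malate. Over an hour, label probably also enters malate outside photosynthesis. Aspartate offers a better clock because it comes from the same oxaloacetate and is nearly all active.

First confirm that unlabelled aspartate (m0) falls in one phase, typically to below 10–20% by 2 min. Then plot malate m0 (%) as y against aspartate m0 (%) as x, giving each sample its own point. Fit y = a + bx to the 0–20 s samples only. The intercept represents malate still unlabelled once aspartate is fully labelled, so enter total malate × (100 − a)/100 in your spreadsheet. Carry the intercept's confidence interval through to the gradient.

Run the spreadsheet with 32% too. The gradients could differ twofold or more, but findings vary between labs and your gap may be small. Bear in mind that the fit reads low if active malate turns over more slowly than aspartate, and high if much aspartate is inactive.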